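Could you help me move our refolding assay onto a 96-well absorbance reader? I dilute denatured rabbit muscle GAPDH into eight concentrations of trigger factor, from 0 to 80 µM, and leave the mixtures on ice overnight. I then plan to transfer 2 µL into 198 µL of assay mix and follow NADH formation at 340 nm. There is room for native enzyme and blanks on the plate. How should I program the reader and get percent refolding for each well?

Program a long kinetic run, and fit each well where its own trace is steepest. A default fit to the first few readings will undercount refolding more severely as trigger factor increases.

GAPDH subunits can be almost folded while on the chaperone, but they must assemble to become active. Your top wells will still contain 0.8 µM trigger factor, which can recapture released subunits and delay that assembly.

1. Pilot the 80 µM sample, reading every 10–15 seconds for 30–60 minutes. That duration is only a starting guess. Acceleration can continue beyond ten minutes, so wait until the slope stops rising.
2. Use the same enzyme amount and dilution in every sample and native well, since assembly depends on concentration. Supply enough substrate to outlast the delay.
3. Load only as many wells as you can begin reading immediately, or you will miss the fastest part of the native trace.
4. Slide a window along each trace, wide enough to smooth the noise, and fit the steepest sustained straight segment.
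5. Calculate yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope). This includes subunits that assembled in the well.
6. Report the lag separately, as the time where the fitted line meets the starting absorbance.
7. Extend any run that ends while accelerating. If substrate loss or product buildup intervenes, call that yield a lower bound.

Check that the lag grows with chaperone and shrinks with more enzyme at a fixed chaperone ratio. Activation should also be much faster than refolding from denaturant, which takes over an hour. Otherwise, late slopes may include fresh folding in the well. Some decline in yield may remain at large chaperone excess, and delayed assembly is not known to explain all of it.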